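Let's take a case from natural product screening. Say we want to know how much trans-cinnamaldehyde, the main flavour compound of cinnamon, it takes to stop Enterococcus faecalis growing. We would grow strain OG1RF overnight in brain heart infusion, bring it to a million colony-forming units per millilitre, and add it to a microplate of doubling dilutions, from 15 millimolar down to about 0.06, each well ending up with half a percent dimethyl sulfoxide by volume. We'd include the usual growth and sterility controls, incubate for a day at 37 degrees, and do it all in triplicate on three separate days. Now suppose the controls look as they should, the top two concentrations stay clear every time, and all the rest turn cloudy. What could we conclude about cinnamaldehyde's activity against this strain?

We could conclude that cinnamaldehyde inhibits OG1RF with a minimum inhibitory concentration of 7.5 millimolar, or about 1 milligram per millilitre, which is modest activity. That is the lowest concentration that stayed clear, and since 3.75 millimolar allowed growth, the actual threshold under these conditions lies between the two. We might wonder whether the dimethyl sulfoxide helped, but it generally takes several percent to hold back these bacteria, and our cloudy wells contained the same half percent as our clear ones. We can therefore credit the inhibition to cinnamaldehyde, with agreement across three days giving us confidence in the value.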